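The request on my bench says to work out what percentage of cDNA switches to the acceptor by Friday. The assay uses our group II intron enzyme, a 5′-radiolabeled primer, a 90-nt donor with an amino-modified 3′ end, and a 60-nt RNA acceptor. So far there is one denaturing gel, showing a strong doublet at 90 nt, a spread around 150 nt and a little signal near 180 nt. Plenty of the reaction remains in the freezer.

It is tempting to discard 180 as two donors and accept 150 as donor plus acceptor. But if the enzyme can reach a blocked donor's end, it may also enter partway along, which could put donor-only cDNA right at 150. Primer that never annealed might initiate at template ends too. I need to read what is in those bands.

I will run a fresh gel with no-acceptor and primer-plus-acceptor lanes, measure the doublet as U, and measure each longer region as I. Then I will sequence the slices, aiming for about 100 independent reads apiece. An acceptor-specific PCR primer would hide the very molecules I am looking for, so I will ligate an adapter instead.

In each slice, c is the proportion of all reads opening with a properly primed, whole donor copy, and a is the proportion of all reads where that copy leads into acceptor. I will report 100 × Σ(I × a) / [U + Σ(I × c)], noting that the weighting is unvalidated. If the reads miss Friday, the gel fraction goes out as an upper bound.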